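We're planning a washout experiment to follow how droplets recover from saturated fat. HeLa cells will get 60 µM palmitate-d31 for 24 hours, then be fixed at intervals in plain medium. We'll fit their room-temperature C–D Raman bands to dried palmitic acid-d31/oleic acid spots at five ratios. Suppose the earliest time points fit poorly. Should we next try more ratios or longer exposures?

Both options assume that your sample lies somewhere along the reference series. But when a signal depends on how molecules pack, a series can change convincingly with composition and never pass through the state you need. Finer spacing and lower noise then only define the mismatch better.

At the start of washout, your droplets will have ordered chains, giving a narrower band at lower wavenumber than fluid lipid. The fatty acid mixtures don't reproduce it. Incomplete mixing is the probable reason, since at two parts oleic to one part palmitic the spectrum varies within a spot. Retreating to liquid, oleic-rich standards would assign too much disorder to time zero and so shrink any recovery.

Change the materials next. Although droplets are mostly neutral lipid, mixtures of the phospholipids DPPC-d62 and DOPC span almost all the band shapes in these cells, with palmitate-loaded droplets resembling nearly pure DPPC-d62.

Prepare DOPC/DPPC-d62 ratios from 0 to 8 in half steps in chloroform, dry them on calcium fluoride, and check for agreement at about ten positions each. Crop to 2000–2300 cm⁻¹, remove the slope, normalize and interpolate. Then refit every time point, including a measured background. Inspect the time-zero residuals especially, and mark droplets that peak below pure DPPC-d62 as out of range.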